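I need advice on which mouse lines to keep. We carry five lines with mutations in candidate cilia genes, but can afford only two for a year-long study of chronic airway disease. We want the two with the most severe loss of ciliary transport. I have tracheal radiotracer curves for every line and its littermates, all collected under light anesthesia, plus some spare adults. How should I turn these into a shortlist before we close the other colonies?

Keep every colony until you have measured the spare adults without airflow. Your present curves could make you discard a completely immotile line, because gentle exhalation can maintain around 80% of its littermates' clearance. No constant correction will recover the ranking, as breathing contributes most in precisely the animals whose cilia have failed.

Overdose each mouse with ketamine/xylazine and confirm death. Straight away, with the body level and held at 37°C, place about 150 nL of technetium-99m sulfur colloid near the tracheal bifurcation. Image for 15 minutes, starting within about 30 seconds. Fit the early slope of 100 × (1 − remaining counts/initial counts), usually across five minutes, and express it as a percentage of the slope in euthanized littermates.

Normal mice should retain most of their transport, so favor lines that fall near zero. Small differences between intermediate lines may not reflect ciliary function faithfully.

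Not every laboratory sees this pattern. Before deciding, compare your littermates' postmortem and live rates, and confirm that tracer stalls in a euthanized mouse known to have immotile cilia.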